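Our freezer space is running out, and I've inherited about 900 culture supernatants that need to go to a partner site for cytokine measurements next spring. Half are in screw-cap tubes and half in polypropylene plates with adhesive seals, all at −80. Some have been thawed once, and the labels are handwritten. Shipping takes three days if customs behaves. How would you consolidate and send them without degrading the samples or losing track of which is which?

I'd keep everything frozen in its current container, since thawing to consolidate costs a freeze-thaw cycle and invites mix-ups. If the partner has room, ship early and solve the space problem too.

- Work on dry ice, one box at a time, packing tubes into 100-place cryoboxes. Photograph the labels and give each tube or plate a unique ID, using labels made for frozen surfaces.

- Record ID, original label, position and thaw history (including "unknown") in one spreadsheet, with a colleague checking. Previously thawed samples need flagging because some cytokines decline.

- Check plate seals, which can lift when cold. Add a secured lid and bag each plate separately. Use gas-barrier bags for plates and tube boxes, as CO2 can acidify samples.

- Use a courier that replenishes dry ice, with enough for a week (often 20 kg or more) and a temperature logger. Agree customs paperwork and biological classification beforehand, and label the dry ice UN1845.

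- Ship on a Monday in two consignments, with experimental groups spread across both. Send the second after the first arrives.

Email the manifest ahead, and ask the partner to leave the samples unbagged at −80 for a few days so any CO2 dissipates. They should spin plates before unsealing and measure all cytokines on the same thaw.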